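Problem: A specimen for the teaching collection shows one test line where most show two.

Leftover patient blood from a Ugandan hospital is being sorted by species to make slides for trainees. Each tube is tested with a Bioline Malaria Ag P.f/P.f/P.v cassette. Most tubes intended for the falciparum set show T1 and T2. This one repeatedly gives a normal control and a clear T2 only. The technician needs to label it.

Label the tube "malaria positive, species unresolved" and keep it out of the falciparum set, even as a temporary member. Although sold as falciparum-specific, T2 apparently picks up most P. malariae and P. ovale infections, typically with no other test line. Repeating the cassette cannot distinguish them, and a wrong label would teach trainees the wrong morphology. Assign the species through expert microscopy or PCR for all four species. Experience with this kit varies among laboratories, so log each confirmed identity beside its line pattern to check your own stock.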